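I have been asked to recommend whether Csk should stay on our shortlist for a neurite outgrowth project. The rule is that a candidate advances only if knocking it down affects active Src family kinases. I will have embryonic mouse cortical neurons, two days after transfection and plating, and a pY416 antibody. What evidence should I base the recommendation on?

I should base it on pY416 in a surface-protein pull-down compared with its input. Csk knockdown increases the surface-associated share in these neurons with little change overall, so a lysate blot could make me discard a good candidate.

I'll biotinylate intact knockdown and scrambled cultures, quench, and lyse without SDS to keep the kinases on their partners. After saving input, I'll capture with streptavidin and blot both fractions together, matching labeling, capture and loading. My recommendation will show each signal and pull-down divided by input. If that ratio reproducibly exceeds the control's, Csk advances.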